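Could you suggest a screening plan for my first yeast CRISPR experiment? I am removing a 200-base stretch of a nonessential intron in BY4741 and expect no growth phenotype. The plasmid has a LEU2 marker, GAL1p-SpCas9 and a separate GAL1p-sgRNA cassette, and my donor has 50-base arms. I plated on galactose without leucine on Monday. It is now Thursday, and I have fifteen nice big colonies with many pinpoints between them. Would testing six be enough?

Six may be enough, but which six matters more. Leave the plates at 30°C until Friday or Saturday and pick the colonies that are now pinpoints.

Your two GAL1 promoters can recombine, which tends to give big colonies with little editing. Most likely those plasmids keep LEU2 but no longer cut. An intact plasmid slows its host, so even your neutral deletion is more likely to be in a small colony.

Take twelve small ones with plenty of space around them, noting their sizes before you streak. Add four big ones for comparison, because this behavior is known from only a few related vectors.

Use primers outside your 50-base arms, look for a band 200 bases shorter than the parent's, and sequence only clean positives. Call the positive fraction among the small colonies p. Rounding up ln(0.05)/ln(1 − p) gives the number needed for a 95% chance of a hit, which would be five if half are edited.

Then drop the plasmid and confirm that growth matches BY4741. If it does not, check for petites or an effect of the deletion.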